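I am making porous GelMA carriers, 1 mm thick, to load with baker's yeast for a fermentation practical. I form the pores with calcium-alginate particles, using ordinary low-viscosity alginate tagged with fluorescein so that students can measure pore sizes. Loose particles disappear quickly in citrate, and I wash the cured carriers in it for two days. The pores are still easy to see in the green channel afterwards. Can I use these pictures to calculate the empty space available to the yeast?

Green pores usually mean alginate is still there. Citrate removes calcium, but long chains, around 170 kDa, probably cannot slip through GelMA. Shorten them to about 16 kDa first by stirring a covered 20 mg/mL solution at 80 °C for three days, then dialyze (3.5 kDa cutoff) and freeze-dry. Remake the carriers, leach for 48 hours at 37 °C in PBS with 55 mM citrate, and rinse before adding yeast. Other labs' outcomes vary, so check that central fluorescence disappears on washing, keeping unheated alginate as your control.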